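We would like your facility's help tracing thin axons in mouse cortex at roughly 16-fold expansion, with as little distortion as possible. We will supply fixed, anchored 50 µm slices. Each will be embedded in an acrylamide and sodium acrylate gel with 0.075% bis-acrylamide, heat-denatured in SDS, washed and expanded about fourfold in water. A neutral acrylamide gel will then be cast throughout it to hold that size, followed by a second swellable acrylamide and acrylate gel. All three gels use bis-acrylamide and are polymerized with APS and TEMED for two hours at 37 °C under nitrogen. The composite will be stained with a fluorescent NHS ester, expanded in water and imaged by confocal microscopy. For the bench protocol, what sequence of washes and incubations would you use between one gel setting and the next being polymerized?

Sixteenfold expansion requires the composite to swell about fourfold again with the first two networks still inside it. None has a cleavable crosslinker, which might prevent that. However, the first gel is very lightly crosslinked, and such networks can retain considerable extensibility, provided that their chains remain free to slide and straighten. The handling between gels must preserve that freedom.

Several ordinary hazards are small here. Nitrogen limits oxygen inhibition, and thorough washing removes SDS and free monomer. The slices are thin, so cold soaks should distribute fresh monomer before it sets. Salt in the last monomer solution would shrink an unsupported first gel, but the neutral gel is there to resist that.

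What reactive material remains after washing? Some bis-acrylamide molecules enter a chain through only one of their two double bonds, leaving the other attached to the network. No wash can remove these groups. When the next gel polymerizes, its growing chains can incorporate them and bond the networks together. The additional crosslinks would restrict the final swelling, and any variation in their density would make it uneven. Thin axons could then appear distorted or remain unresolved from their neighbours in an apparently intact gel. Exposure to radicals without fresh monomer should consume many of these groups beforehand. That rationale is sound, although the size of the benefit and the best dose are uncertain.

The recommended sequence therefore includes this treatment after both the first and second gels. Denature the first gel, wash out the SDS and expand it in water. Incubate it in fresh APS and TEMED, starting at about 0.2% each, for two hours at 37 °C. Wash three times for 30 minutes in water, continuing until its size recovers, then infuse cold neutral monomer and polymerize. Wash that composite, repeat the initiator treatment and washes, and infuse cold swellable monomer for the final polymerization. Before committing the remaining slices, compare landmarks in one slice before and after expansion to measure both enlargement and distortion.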